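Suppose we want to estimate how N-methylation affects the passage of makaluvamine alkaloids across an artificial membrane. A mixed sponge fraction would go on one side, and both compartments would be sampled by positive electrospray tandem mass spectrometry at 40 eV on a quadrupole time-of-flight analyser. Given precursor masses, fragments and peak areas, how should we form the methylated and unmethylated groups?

Most people would group by methyl loss. But a neutral loss equals precursor composition minus fragment composition, so it specifies departing atoms without specifying their original bonding. Indeed, methyl-free makaluvamine I expels •CH₃ and CH₄ under these conditions and would join the wrong group.

Replacing hydrogen with methyl necessarily adds CH₂, or 14.0157 Da, to the precursor. Therefore establish that formula, then match a reference spectrum to identify the compound, running methyl-free and N-methyl standards at your settings. Compare permeability among identified compounds, leaving those with only methyl loss ungrouped.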